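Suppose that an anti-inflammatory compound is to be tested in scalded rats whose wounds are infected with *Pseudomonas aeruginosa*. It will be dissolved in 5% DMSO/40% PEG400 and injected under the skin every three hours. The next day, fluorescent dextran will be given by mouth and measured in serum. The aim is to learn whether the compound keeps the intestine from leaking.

Give control rats the drug-free mixture at the same volume, site and times, and judge the compound against them. In burned mice with this infection, repeated injections of the vehicle alone roughly halve gut leak and reduce inflammation and bacterial spread. An untreated control would credit any similar benefit in rats to the compound. Whether the solvents or the extra fluid are responsible is unsettled. Before changing vehicles, compare vehicle, equal-volume saline and no injections in infected, drug-free rats. Try another vehicle if this one beats saline by enough to matter, and otherwise keep it.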